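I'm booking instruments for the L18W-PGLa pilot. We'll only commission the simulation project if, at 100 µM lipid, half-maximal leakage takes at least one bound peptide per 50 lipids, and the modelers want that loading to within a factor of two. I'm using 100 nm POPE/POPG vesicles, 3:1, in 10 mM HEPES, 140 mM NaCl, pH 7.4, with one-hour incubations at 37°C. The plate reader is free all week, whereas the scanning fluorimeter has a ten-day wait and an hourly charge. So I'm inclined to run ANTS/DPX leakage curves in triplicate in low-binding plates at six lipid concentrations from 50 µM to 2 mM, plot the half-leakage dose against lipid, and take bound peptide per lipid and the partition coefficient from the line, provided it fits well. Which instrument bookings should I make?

The line would work if the half-leakage dose equaled a fixed free concentration plus a fixed bound ratio times the lipid concentration. That holds for vesicles that leak independently, according only to how much peptide each carries. I need it to hold here across a fortyfold lipid range.

Loss to plastic could distort the intercept, but low-binding plates already address that. ANTS/DPX is suitable in this buffer, and the lipids should be fluid at 37°C. A fixed one-hour endpoint is also acceptable if equal loading produces equal leakage kinetics.

The lipid composition makes me doubt that last condition. POPE is poorly hydrated and favors the curvature needed for fusion, while cationic PGLa neutralizes the POPG charge keeping vesicles apart. Unlike typical phosphatidylcholine vesicles, these have a substantial risk of leaking through aggregation and fusion. Collisions become more frequent as lipid rises, so the loading needed at 2 mM could differ from that at 100 µM, and the high concentrations would dominate my slope.

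Would a good fit reassure me? Not enough. If the required loading falls smoothly with lipid concentration, some bound peptide can be absorbed into the apparent intercept while the plot stays nearly straight. I could then underestimate the loading and wrongly cancel the simulations. I cannot say the error will exceed twofold, but the line cannot exclude it.

At 100 µM lipid, the threshold is 2 µM bound peptide. A total half-leakage dose below that would settle the matter negatively, but any higher dose requires the bound fraction. The tryptophan provides an independent route through its emission shift, which calls for spectra.

I would book both instruments now: the plate reader this week for leakage centered on 100 µM lipid, and the first fluorimeter slot for a binding titration covering that lipid concentration and the measured dose, after one hour at 37°C. I would correct the spectra for scattering, since aggregation could distort them. I am fairly confident that this measurement is worth the ten days.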